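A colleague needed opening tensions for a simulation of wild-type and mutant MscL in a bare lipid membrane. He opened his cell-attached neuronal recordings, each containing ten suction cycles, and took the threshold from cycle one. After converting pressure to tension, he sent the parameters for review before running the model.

These inputs could make different channels behave alike in the simulation. Early cycles often yield small, bursty partial responses whose thresholds conceal a mutation's effect. He should classify all ten sweeps, blind to variant and pressure, and find the full responses that emerge with repetition, which are larger, less noisy and sharply closing. He should average only their thresholds within each cell and recalculate tension, never substituting partial values. Because the evidence is limited, he should confirm that excised patches give similar thresholds before running the model.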